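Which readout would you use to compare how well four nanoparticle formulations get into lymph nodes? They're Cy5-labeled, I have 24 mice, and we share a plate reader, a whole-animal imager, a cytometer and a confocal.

I'd use ex vivo fluorescence of excised nodes on the whole-animal imager as the main readout, then run those same nodes through the cytometer. Imaging captures total delivery, including extracellular particles, while flow shows which cells took them up. Cy5 imaging in live mice is too affected by depth and injection-site glare for reliable ranking.

Use five mice per formulation and four vehicle controls, all at 24 hours, since splitting time points would leave the groups too small. Unless your application dictates another route, inject 20 µl subcutaneously at the hock and collect popliteal, inguinal and iliac nodes. Image them together on black paper at about 640 nm excitation and 680 nm emission, avoiding saturation. Then digest with collagenase D and DNase for 25 minutes at 37°C and stain for dendritic cells, macrophages and B cells, leaving APC and Alexa 647 out of the panel.

Remove free dye, check label stability in serum, and normalize to a dilution series of each injected formulation, or you may simply rank their brightness.

If quenching differs substantially, use the plate reader on extracted node homogenates, with spiked tissue standards, to get percent injected dose. Confocal is best for asking whether particles get beyond the subcapsular sinus, so inject both sides and fix one set if that matters.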